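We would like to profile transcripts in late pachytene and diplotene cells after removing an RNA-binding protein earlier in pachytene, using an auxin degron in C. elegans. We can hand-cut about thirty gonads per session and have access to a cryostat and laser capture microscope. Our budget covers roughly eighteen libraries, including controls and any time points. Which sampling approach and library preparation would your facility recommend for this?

I would hand-cut the gonads and make low-input bulk libraries. The bend is a good landmark, and fresh pieces generally give better RNA than laser capture, which is worthwhile only if you must separate late pachytene from diplotene precisely.

Cut from about ten rows before the bend to where oocytes form a single file, checking the boundaries by DAPI in treated animals. Pool 10 to 15 pieces per library, transferring each promptly into cold lysis buffer. One session then gives a treated and control pair.

Use 1 to 4 mM auxin on day-one adults at 20°C, confirm depletion, and sample at about 3 hours for direct effects and about 30 hours for cells depleted earlier in pachytene. Nuclei slow to roughly 0.7 rows per hour across mid-to-late pachytene, so its last twenty rows take about that long. Add your depletion lag, and a few hours for the diplotene cells. The rate may differ after depletion, so ideally check it by photoconverting Dendra2::H2B nuclei on auxin before committing libraries. Three replicates with and without auxin at both times take twelve libraries. Spend the other six on the TIR1-only strain, with and without auxin, at the later time.

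Choose a random-primed, low-input total RNA preparation with DNase treatment and worm-compatible rRNA depletion, since RNA-binding proteins often alter poly(A) tails and bias oligo(dT) capture. Smart-seq2 is a cheaper alternative if tail changes are unlikely. Prepare all libraries together and aim for 20 million reads each.

Check RNA yield on a practice pool first. Germ cells share cytoplasm through the rachis, so confirm where your main hits change by smFISH.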